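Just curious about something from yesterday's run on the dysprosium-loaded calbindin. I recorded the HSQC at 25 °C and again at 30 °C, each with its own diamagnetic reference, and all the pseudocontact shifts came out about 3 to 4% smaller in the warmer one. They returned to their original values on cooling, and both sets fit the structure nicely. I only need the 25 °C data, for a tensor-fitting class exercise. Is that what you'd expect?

Yes, that's just what you'd expect, in both direction and size. Pseudocontact shifts are proportional to the anisotropy of the metal's magnetic susceptibility, which falls on warming as the ligand-field levels of the dysprosium become more evenly populated. To a first approximation, given by Bleaney's theory, the anisotropy scales with the inverse square of the absolute temperature. Going from 298 to 303 K therefore predicts a drop of about 3.3%, so a shift of 1.00 ppm becomes roughly 0.97 ppm. The theory isn't exact for real lanthanide sites, but your 3 to 4% sits right on it.

Your other observations agree. A nearly uniform percentage change means the tensor has shrunk while keeping essentially the same shape and orientation, and the recovery on cooling shows that the sample came through unharmed. By recording a diamagnetic reference at each temperature, you've also removed the ordinary temperature dependence of the amide shifts.

Go ahead and use the 25 °C data with their own reference, without any correction, and quote the temperature alongside the fitted tensor. If you'd like an extra question for the class, the 30 °C set makes a good one: predict the change, then fit it. The axial and rhombic components should both come out about 3 to 4% smaller, with the metal position and axes almost unchanged.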